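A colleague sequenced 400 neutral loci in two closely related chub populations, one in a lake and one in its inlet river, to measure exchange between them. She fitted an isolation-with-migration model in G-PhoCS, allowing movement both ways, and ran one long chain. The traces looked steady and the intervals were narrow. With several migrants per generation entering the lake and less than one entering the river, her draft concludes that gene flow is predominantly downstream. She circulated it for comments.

The downstream claim is premature. Once Nm exceeds about 1, another G-PhoCS run on identical data can change the amount of migration and even reverse the asymmetry. The probable cause is that nearly panmictic populations preserve little evidence of direction. A chain can settle on one of several explanations and mix well there, so steady traces and narrow intervals do not settle the matter.

The revision needs six things.

1. Obtain three or more independent chains, each with a different seed.
2. Convert each separately. Nm(river to lake) = M(river to lake) × θ(lake) / 4, where M and θ are the mutation-scaled migration rate and population size. For upstream flow, use the upstream rate and the river's θ.
3. Compare amounts and directions among chains, and never merge those that conflict. A value above about 1 in either direction puts both in doubt, so the small upstream estimate is suspect too.
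4. Simulate sequences with the chubs' population sizes, divergence time and sampling, under one-way and symmetric migration at Nm = 0.01, 0.1, 1, 2 and 10. Fit each dataset repeatedly with the real settings. Check that known directions are recovered and that equal exchange does not come out lopsided. The threshold is approximate and rests on a narrow range of simulated conditions, so this also tests whether it applies here.
5. Present all the runs. If the paper needs one figure for the pair, the highest Nm will serve, provided it is labelled as a maximum, because it leans upward.
6. Seek separate evidence of extensive exchange, such as near-zero FST or a site-frequency-spectrum model.

Unless both the chains and the simulations justify more, the conclusion should read: "Gene flow between lake and river was high (Nm > 1), enough to limit neutral differentiation. Estimates can be unstable at this level, so we leave its exact magnitude and direction unresolved."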